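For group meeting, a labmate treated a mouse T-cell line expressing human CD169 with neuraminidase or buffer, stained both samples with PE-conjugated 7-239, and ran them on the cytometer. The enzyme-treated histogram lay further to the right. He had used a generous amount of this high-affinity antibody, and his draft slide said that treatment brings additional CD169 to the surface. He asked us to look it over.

That slide risks mistaking newly accessible receptor for additional receptor. A cell's own sialic acids mask CD169 even from nanomolar-binding 7-239, so brighter staining is expected after neuraminidase. Whether extra antibody overcomes this is unknown. He should stain separate tubes with 7D2, which also blocks ligand binding but is little affected by masking, and divide treated by buffer medians for each clone after subtracting background. If 7-239 rises while 7D2 barely moves, the slide should say that accessibility increased. Evidence for this pattern is limited, so he should repeat it in his line.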